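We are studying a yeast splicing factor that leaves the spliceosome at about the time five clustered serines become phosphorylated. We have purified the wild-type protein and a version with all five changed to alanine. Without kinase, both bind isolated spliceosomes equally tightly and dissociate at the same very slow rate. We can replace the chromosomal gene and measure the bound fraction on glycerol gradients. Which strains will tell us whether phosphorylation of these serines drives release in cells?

Start from what sets the gradient signal. A bound molecule can leave spontaneously, at rate s, or through phosphorylation, at effective rate p. If free molecules bind at rate a, a simple steady-state model gives:

bound fraction = a / (a + s + p).

Removing the relevant serines lowers p and raises the bound fraction. If those serines also help hold the protein in place, replacing them all can raise s enough to cancel the change. The full mutant then looks normal even though a partial mutant would be stuck. Wherever that is possible, subsets belong in the first round.

Here, s has been measured for the five-alanine protein, and it is as low as in the wild type. Affinity is also unchanged. No extra spontaneous release is available to offset a fall in p.

Go ahead with the five-alanine strain and a matched wild type. Confirm equal protein levels, then compare growth and the bound signal divided by the total across the gradient. Increased retention supports release by phosphorylation, and subsets can follow to locate the sites.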